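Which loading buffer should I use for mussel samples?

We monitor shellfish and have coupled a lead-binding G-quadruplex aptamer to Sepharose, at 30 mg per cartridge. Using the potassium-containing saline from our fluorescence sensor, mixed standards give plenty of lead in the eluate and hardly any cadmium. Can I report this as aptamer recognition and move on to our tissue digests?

Not yet. Potassium saline can reject cadmium while still holding lead on DNA that has no lead-binding sequence. Make a poly-T cartridge to check. Avoid a scramble, which would keep adjacent guanines.

Don't just dilute the saline, because low salt lets divalent metals stick generally. Swap it for plain 5 mM MgCl₂, pH 6.0, which keeps that background down. Retest any additive, as mixed buffers can fail even with magnesium present.

Give both cartridges 5 mL for conditioning, 1 mL of pH-checked sample and, crucially, a 5 mL wash, all in this medium at 4 °C. Follow with 3 × 250 µL of 1 mM EDTA (pH 6.0, room temperature), stopping the flow for seven minutes per portion because lead comes off slowly.

Track each metal through every fraction. Recognition looks like roughly 80% of the lead eluting from the aptamer versus about 10% from poly-T, with cadmium and cobalt mostly gone. Verify that in spiked mussel digest, since it brings its own salts, and expect its copper to stay with the lead.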